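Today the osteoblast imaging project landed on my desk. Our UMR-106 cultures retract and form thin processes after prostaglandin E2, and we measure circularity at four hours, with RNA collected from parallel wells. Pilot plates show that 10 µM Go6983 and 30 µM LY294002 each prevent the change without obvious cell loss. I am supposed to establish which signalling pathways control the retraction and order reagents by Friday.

It would be easy to count two hits as two kinases. But a drug can inhibit its kinase while stopping retraction elsewhere, and repeats, viability stains and phosphoblots would never reveal that. My first plate has to separate these possibilities.

I will begin by listing each drug's off-targets at our concentrations and looking for overlap. One already stands out, since both reportedly affect L-type calcium channels.

The priority is then a chemically unrelated inhibitor for each kinase. I will order wortmannin, for use at up to 1 µM, and a PKC pseudosubstrate, noting which isoforms it covers. If wells are short, I will study fewer pathways properly.

Next I will block the suspected channel directly, using nifedipine and diltiazem as two separate drug classes.

Every compound needs a titration with and without prostaglandin. If preventing retraction takes much more drug than inhibiting the kinase, I will suspect another target.

Activators go into otherwise unstimulated wells. I want PMA for PKC, remembering that it misses atypical isoforms. For the canonical cAMP route, I want forskolin, 8-bromo-cAMP and selective PKA and Epac activators. These address sufficiency, so I will also inhibit PKA during stimulation.

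A negative result counts only if the drug worked for all four hours. I will replenish wortmannin, which decays in medium, and check phospho-Akt and PKC substrate phosphorylation through to the end.

I will score shape and transcripts separately. Preserved gene responses in cells that stay spread would suggest intact receptor signalling and separate branches.

A kinase earns its arrow when independent perturbations agree, which may well happen. If the second inhibitor suppresses it and cells still retract, the pilot hit was probably off-target. With only one usable inhibitor, I will report drug sensitivity and leave the target unassigned.

The channel faces the same standard, because high blocker doses have their own off-targets. Before claiming it, I will knock it down and measure whether Go6983 and LY294002 reduce calcium entry.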